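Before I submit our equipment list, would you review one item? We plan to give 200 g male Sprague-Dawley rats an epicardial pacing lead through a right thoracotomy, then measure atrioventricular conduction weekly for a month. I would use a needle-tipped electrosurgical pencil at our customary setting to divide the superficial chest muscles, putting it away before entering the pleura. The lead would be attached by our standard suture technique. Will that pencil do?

It will. Needle tips become a concern in these rats when they are pushed into the heart to destroy the atrioventricular node. At 20–25 W they often stick there and cause fatal hemorrhage. A blunt tip on the heart's surface is the alternative for that job, with a local pilot because outcomes vary from one lab to another.

Your pencil will be back in its holster before the heart is exposed. It never enters cardiac muscle, so it cannot lodge there.

Provide anesthesia, ventilation, warmth and analgesia as approved, and place the return electrode in good contact with the skin. Divide the superficial muscles with brief applications and control any small bleeding vessels. Then set the pencil aside, open the intercostal space and attach the lead in your normal way. Confirm capture, reinflate the lungs, close the chest and give routine postoperative care before starting the weekly conduction measurements.

Leave the needle tip on the equipment list and submit it.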